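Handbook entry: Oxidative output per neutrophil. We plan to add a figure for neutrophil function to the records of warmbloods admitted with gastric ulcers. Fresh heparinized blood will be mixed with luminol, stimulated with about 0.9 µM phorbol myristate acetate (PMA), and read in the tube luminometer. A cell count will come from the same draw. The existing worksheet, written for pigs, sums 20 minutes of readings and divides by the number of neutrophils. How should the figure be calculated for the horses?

These readings arise as stimulated cells release oxidants that make luminol glow, so the light rises, peaks and fades. Pig blood is reported to peak at 10–15 minutes. Blood from patients like ours peaks at around 50–60 minutes under the recipe below, for reasons that are not established. A 20-minute sum misses most of the response, and dividing by a cell count carries that error into the record.

1. Within 30 minutes of sampling, combine 10 µl of blood with 90 µl of 10⁻⁴ M luminol. Start with 10 µl of 10⁻⁵ M PMA. These amounts are workable, though not proven best.

2. Prepare a parallel tube with buffer in place of PMA, because you need to know how much light appears without the stimulant.

3. Keep both tubes dark at 37.5 °C between readings. Hold dose and temperature constant, since either might shift the timing.

4. Read every 5 minutes for 90 minutes, and continue if the signal has not clearly fallen. This step matters most, because a curve that was cut short cannot be repaired without fresh blood.

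5. Follow the first few samples for 90–120 minutes and fix the routine duration from the slowest curve. Totals are comparable only when they cover the same period.

6. Subtract the buffer reading at each time. Average each pair of neighboring values, multiply by 5 minutes, and add the products to obtain the area under the curve.

7. Divide that area by the neutrophils in the tube, which is the count per microliter multiplied by 10. Note the duration and peak time beside it, so that a slow response is not mistaken for a weak one.

Enter the figure only if the curve has peaked and clearly declined. If it was stopped while rising, draw again and record for longer.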